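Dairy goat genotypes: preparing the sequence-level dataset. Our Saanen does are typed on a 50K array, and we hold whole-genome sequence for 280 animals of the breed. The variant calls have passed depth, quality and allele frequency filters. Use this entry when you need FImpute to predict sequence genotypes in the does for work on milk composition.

1. Before making input files, count sequence variants and array markers in non-overlapping 1-Mb windows. Quality filters miss stretches where too few markers must distinguish many haplotypes.

2. Flag marker-poor windows, especially those rich in sequence variants. Judge against the chromosome median, because no threshold has been validated. Published sheep coordinates do not transfer to goats.

3. If a chromosome aborts, delete its most extreme flagged block from the reference, targets and map, renumber the indices and rerun. Try this before requesting more memory, because a few megabases can stop the whole chromosome.

4. Keep flagged blocks that run, but retain their labels. Odd density does not guarantee failure, and completion does not guarantee accuracy.

5. Cross-validate in five folds, withholding sequenced Saanens from the reference and masking them to array markers. Plot the mean correlation between true and imputed genotypes per window, since chromosome averages conceal local errors.

6. Distrust associations in windows below about 0.7, and list deleted intervals as untested so that nobody reads them as negative results.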